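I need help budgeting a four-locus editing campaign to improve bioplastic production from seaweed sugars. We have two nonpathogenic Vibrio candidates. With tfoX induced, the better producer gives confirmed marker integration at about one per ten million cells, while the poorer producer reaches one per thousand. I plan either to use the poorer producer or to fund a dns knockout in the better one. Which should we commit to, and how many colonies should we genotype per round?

A budget drawn from those frequencies could discard your best producer or pay for the wrong repair. TfoX needs a partner regulator, QstR, to activate DNA uptake and integration. Where QstR is scarce, your assay can understate a host's capacity 100-fold or more. That rescue is not established across many strains, so check yours before spending.

1. Give both hosts empty vector, tfoX alone or an inducible tfoX-qstR operon. Transform replicates with 300 ng of donor carrying host-matched 3 kb arms, and compare log frequencies per viable cell. Expect the efficient host to move little.
2. If the better producer still lags, examine a LuxR-responsive reporter in dense culture. Only a weak signal justifies deleting luxO, after which you must remeasure growth and polymer yield.
3. Reserve the dns work for persistently poor transformation despite normal competence transcripts.
4. Under each host's best condition, measure the fraction p of selected colonies carrying an unselected edit. Genotyping ln(0.05)/ln(1 − p) colonies gives a 95% chance of finding that edit.

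Choose using p and polymer yield, because marker frequency alone does not establish multiplex performance.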